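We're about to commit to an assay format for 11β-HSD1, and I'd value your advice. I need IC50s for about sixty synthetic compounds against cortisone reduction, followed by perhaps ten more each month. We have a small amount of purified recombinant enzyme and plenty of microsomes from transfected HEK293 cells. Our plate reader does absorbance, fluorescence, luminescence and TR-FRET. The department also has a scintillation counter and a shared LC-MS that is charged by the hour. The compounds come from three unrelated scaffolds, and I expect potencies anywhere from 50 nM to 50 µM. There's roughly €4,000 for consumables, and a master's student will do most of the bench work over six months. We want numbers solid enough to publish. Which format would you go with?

I'd use your microsomes with a cortisol TR-FRET (HTRF) assay. It is well established for 11β-HSD1, needs no separation, and is manageable for a student.

1. Get a quote first. Ten concentrations in duplicate on three days means 3,600 wells for the first sixty compounds, before controls or newcomers. Use low-volume 384-well plates, and prescreen at 1 and 30 µM if money is tight.

2. Start with about 160 nM cortisone and 200 µM NADPH at pH 7.4 and 37 °C, with glucose-6-phosphate and its dehydrogenase for regeneration. Titrate microsomes to stay below 20% conversion in 30 to 60 minutes.

3. Run threefold dilutions from 100 µM at 1% DMSO, with carbenoxolone as reference and untransfected microsomes as background.

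4. Convert signals to cortisol using standards on every plate before fitting, because the response is nonlinear. Include cortisone in the standards to account for cross-reactivity.

5. Test each scaffold against fixed cortisol for interference, and reserve about €800 to confirm key compounds by LC-MS.

LC-MS is the better primary method if hourly charges are low or a scaffold interferes. Scintillation proximity is a good alternative if you already have tritium approval and a plate counter. I'd skip NADPH absorbance or fluorescence, since microsomal background is high and your purified enzyme is scarce.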